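**Dim cells beside bright ones**

It seems reasonable, when mapping gene activity in roots, to take faint fluorescence as faint expression. But with an mCherry reporter directed to the endoplasmic reticulum, a fraction can stay loose and travel through the channels between plant cells. The resulting halo includes cells that may never have made any.

More generally, a bright source needs to lose only a little label to give its neighbours a convincing weak signal.

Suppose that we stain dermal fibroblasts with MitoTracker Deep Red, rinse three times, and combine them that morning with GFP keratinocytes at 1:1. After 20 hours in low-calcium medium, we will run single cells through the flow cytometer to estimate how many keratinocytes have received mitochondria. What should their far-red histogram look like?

The fibroblasts are our bright source, and the keratinocytes may become the halo. Dye needs no connecting channels, because it can cross the medium. Suspect a shift of the whole keratinocyte peak, which could be misread as widespread low-level transfer. Its size in these cells has to be measured.

Rinsed MitoTracker donors can keep losing dye, so give them about a day before they meet recipients. Support for that interval comes from microscopy of other cells, and a cytometer may detect fainter leakage.

1. Stain a day ahead, rinse with PBS, and wash five times with medium.
2. Keep donors attached in dye-free medium for 24 hours.
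3. Rinse, harvest, and wash the pellet twice.
4. On first use, compare rests of 1, 6, 16 and 24 hours, placing donors above keratinocytes in 0.4 µm inserts for 20 hours.
5. Choose a rest that keeps donors bright, with almost no extra positives and no median shift relative to unstained-donor controls.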